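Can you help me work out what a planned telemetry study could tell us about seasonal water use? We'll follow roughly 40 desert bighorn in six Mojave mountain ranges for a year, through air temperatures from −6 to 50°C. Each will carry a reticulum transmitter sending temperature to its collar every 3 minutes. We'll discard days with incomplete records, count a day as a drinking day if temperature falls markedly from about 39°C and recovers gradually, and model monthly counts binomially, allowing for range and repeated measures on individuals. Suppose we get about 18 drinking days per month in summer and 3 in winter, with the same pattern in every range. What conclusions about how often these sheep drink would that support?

Detecting drinks from reticulum temperature is an approach from domestic ruminants. It relies on water reaching the sensor in sufficient volume, at a temperature well below that of the body. Bighorn have the same stomach arrangement and typically drink litres in a short visit, so the main question is whether warm or small drinks would escape detection.

Even when the air reaches 50°C, springs, tanks and rock pools generally stay much cooler because of thermal mass, evaporation and night-time cooling. As a rough estimate, three litres at 30°C mixing with six litres of contents at 39°C would lower the temperature by 3°C. Recovery takes tens of minutes or longer, spanning many readings. Sips from a sun-heated puddle could be missed, but only one detected drink is needed to score the day, and summer misses would understate the seasonal difference. Erasing that difference would require about 15 undetected drinking days per winter month, when cold water makes drinks easiest to see.

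Discarding incomplete days could bias the counts if gaps coincided with visits to water. However, with valid days as the binomial denominator, losses would have to be extensive and strongly selective to produce a sixfold contrast in all six ranges.

The results would therefore support the conclusion that these sheep drink on about 60% of summer days and 10% of winter days, or roughly every one to two days versus every ten, consistently across the ranges in that year. These figures describe days with an appreciable drink, and do not measure volume, drinks per day or water obtained from forage.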